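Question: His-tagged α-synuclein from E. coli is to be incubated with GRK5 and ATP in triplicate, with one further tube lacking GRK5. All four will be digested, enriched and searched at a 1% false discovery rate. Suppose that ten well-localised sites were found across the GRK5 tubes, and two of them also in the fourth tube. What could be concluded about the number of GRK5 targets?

Model answer: Subtracting to get eight treats one observation of the baseline as a full inventory. Where signals are detected only some of the time, a single look misses many, while pooling several looks collects them. Unequal sampling then produces an apparent effect.

The GRK5 group has three chances to reveal each background site, and the control has one. Some of the eight could therefore be unrelated to GRK5. Nor are the two shared sites excluded, since the kinase might increase them. The false discovery rate concerns identification, and is silent on where a phosphate originated. One can conclude only that ten sites were detected, two of them also without GRK5.

α-Synuclein made in bacteria can carry or acquire detectable phosphosites with no kinase added, and one control may miss about half of them. Why they occur is uncertain, and laboratories disagree on seeing them, so the level must be measured for this preparation.

The experiment needs at least three substrate-plus-ATP controls, processed exactly like the GRK5 tubes and run first. Detection frequencies should be tabulated, and peak areas extracted from all runs and normalised to β-casein added before digestion. Sites reproducibly present only with GRK5 are kinase-dependent. Shared sites qualify only if their increase stands clear of replicate scatter.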